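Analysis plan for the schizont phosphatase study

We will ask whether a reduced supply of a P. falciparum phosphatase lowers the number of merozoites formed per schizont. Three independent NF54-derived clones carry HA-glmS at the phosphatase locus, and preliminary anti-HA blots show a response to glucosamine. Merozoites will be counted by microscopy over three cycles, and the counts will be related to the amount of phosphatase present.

The customary analysis compares each clone with and without glucosamine, but insertion alone may alter expression, leaving an apparent knockdown at normal levels. We will therefore also include treated and untreated NF54, and quantify untagged regions of the phosphatase by targeted mass spectrometry in stage-matched, loading-normalised samples. We will report B (untreated clone / untreated NF54), r (treated clone / untreated clone) and W = B × r, with confidence intervals. Merozoite counts from all four arms will be interpreted against B and W. If W is near one, normal counts will be considered inconclusive and will prompt conditional deletion.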